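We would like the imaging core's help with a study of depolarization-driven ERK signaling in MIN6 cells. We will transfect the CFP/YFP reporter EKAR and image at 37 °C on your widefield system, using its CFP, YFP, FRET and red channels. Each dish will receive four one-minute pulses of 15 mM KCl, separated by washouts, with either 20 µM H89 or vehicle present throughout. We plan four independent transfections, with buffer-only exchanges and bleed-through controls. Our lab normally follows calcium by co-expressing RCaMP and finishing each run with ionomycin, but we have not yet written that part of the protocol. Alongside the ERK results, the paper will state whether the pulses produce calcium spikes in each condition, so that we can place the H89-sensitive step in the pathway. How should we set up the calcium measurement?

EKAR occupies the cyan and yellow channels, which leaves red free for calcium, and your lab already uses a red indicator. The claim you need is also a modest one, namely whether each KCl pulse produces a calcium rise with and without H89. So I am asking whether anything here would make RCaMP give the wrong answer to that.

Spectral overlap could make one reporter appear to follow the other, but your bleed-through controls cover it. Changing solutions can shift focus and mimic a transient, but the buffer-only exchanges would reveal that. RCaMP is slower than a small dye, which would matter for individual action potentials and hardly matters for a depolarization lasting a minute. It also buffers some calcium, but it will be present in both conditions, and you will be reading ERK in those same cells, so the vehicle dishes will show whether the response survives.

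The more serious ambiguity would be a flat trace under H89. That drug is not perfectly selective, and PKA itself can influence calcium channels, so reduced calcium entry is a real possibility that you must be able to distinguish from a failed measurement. So how small a rise can RCaMP report? With a dissociation constant near a micromolar, it changes very little just above resting calcium. If H89 weakens the response to an already mild depolarization, spikes could continue beneath a flat trace. Neither the full response in vehicle nor the huge rise with ionomycin tests that range, so you could wrongly conclude that ERK had lost its calcium input altogether.

The statement about spikes should rest on a sensor suited to small rises, such as YC-Nano50. Because it shares EKAR's colors, put it in sister dishes with RCaMP and no EKAR, while keeping EKAR with RCaMP for the ERK runs. Give both sets the same four pulses with and without H89, and score spikes as reversible rises in the yellow to cyan ratio beyond those from buffer exchange. If YC-Nano50 responds while RCaMP stays flat, spikes persist, although they may be smaller. If both stay flat, confirm that ionomycin can still raise the YC-Nano50 ratio before reporting no detectable spikes.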